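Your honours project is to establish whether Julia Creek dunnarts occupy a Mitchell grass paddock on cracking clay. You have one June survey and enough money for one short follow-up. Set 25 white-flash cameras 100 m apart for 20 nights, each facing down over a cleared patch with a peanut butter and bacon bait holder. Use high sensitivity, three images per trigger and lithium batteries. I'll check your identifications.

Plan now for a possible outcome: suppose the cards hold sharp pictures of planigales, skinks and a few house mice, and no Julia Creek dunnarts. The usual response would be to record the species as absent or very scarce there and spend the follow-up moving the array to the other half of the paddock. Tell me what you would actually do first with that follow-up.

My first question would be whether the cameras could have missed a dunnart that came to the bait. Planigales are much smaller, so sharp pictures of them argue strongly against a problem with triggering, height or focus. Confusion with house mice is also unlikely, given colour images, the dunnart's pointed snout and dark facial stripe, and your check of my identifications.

All of that concerns an animal already under the camera. How often would a resident dunnart get there? Other species' pictures can't tell me, and without that rate I can't interpret 500 blank camera nights.

The rate cannot be reasoned out, and is only roughly estimated from sparse experimental evidence. These cameras may record this species only about once in two thousand nights while readily photographing planigales, whereas Elliott traps catch it about once in two hundred. At those rates my survey would expect a quarter of a detection, giving little more than a 20% chance of any. A blank would be the usual result even with dunnarts present. Findings differ between places and species, and the cause is unknown, so those rates need a local check.

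I would call the result inconclusive and first trap the same ground, with 100 Elliott traps at 50 m spacing for seven cool, dry nights, using peanut butter and bacon. That would give about three or four expected captures and a nominal chance above 95% of at least one, though patchiness and recaptures make this optimistic. If the traps also drew a blank, I would recalculate that chance from the traps that actually stayed available and report it alongside the non-detection.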